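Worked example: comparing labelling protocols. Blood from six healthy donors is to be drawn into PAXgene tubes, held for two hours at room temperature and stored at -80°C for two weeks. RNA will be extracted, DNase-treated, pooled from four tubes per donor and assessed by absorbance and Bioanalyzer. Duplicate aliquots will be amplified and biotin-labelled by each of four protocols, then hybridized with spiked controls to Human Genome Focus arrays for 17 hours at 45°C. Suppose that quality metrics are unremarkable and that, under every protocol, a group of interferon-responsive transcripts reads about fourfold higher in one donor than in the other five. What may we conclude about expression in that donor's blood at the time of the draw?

The obvious reading is that this donor's blood contained more interferon-responsive RNA when it was drawn. Agreement across four protocols makes a labelling artefact very unlikely.

All four protocols use the same RNA, however, so could freezing and thawing have distorted it beforehand? To explain the result, storage would have to shift one functionally related set of transcripts fourfold in one donor relative to five others handled identically. PAXgene reagent lyses cells and stabilises RNA on collection, so no living cells remain to mount an interferon response, and two weeks at -80°C is routine for these tubes. Substantial degradation would show in the Bioanalyzer traces and 3′/5′ ratios, and would have no reason to single out interferon targets. Pooling four tubes also dilutes any mishap in one.

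The obvious reading therefore holds. At the time of the draw, these transcripts were roughly four times as abundant in this donor's whole-blood RNA as in the others', consistent with an active interferon response.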